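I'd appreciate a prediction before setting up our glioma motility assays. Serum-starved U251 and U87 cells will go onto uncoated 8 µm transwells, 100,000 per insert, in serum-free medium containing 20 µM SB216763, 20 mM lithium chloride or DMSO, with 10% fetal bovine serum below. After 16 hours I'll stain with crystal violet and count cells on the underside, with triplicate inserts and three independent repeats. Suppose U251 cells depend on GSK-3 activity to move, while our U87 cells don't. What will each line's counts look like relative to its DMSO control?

To be counted on the underside, a cell has to survive, attach, squeeze through a pore toward the serum and stay attached during staining. Both SB216763 and lithium inhibit GSK-3 at these concentrations, and they have 16 hours to act, so I expect the motility step to be impaired wherever it depends on that kinase.

My main question is whether the drugs could lower counts by killing cells or weakening attachment, particularly as the cells are starved and meet the compounds while still settling. To mimic a strong migration block, that would have to remove something like half the cells. These are ordinary working doses, though, and glioma lines generally tolerate them overnight, with growth effects becoming more important over days. Serum also diffuses through the pores, supplying survival factors and adhesive proteins that coat the membrane. I would allow for a small loss, but not enough to create the pattern. Staining a spare insert without swabbing the top would show whether similar numbers remained attached.

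I also wonder about lithium's extra osmotic load and its other targets. The addition is roughly 40 mOsm, which cells usually accommodate, and it will dissipate partly into the lower chamber unless both sides are dosed. That same diffusion dilutes either inhibitor, so I would put drug in both compartments, with matched DMSO. Dosing only the top could weaken the effect, especially for lithium, but is unlikely to erase it for cells starting in the full concentration.

I predict that U251 counts will fall clearly below their DMSO control with both SB216763 and lithium, although the size of the drop depends on how completely they rely on GSK-3. U87 counts should stay near 100% of their own control with both drugs, with at most a modest nonspecific dip.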